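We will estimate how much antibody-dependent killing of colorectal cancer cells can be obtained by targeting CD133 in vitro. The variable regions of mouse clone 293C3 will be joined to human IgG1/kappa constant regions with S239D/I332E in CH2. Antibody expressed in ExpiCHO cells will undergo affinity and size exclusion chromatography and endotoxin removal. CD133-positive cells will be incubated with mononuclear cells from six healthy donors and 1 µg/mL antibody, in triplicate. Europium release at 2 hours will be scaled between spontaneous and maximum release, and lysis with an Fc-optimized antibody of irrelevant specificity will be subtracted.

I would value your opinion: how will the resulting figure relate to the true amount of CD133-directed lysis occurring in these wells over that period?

Your figure depends first on whether the engineered antibody still coats the targets. Changing constant regions occasionally shifts affinity, but the binding site lies in the retained variable domains, and S239D/I332E is far away in CH2. At 1 µg/mL you have about 7 nM antibody, so an affinity of roughly 1 nM would give nearly 90% occupancy, and even a threefold loss would leave about 70%. Supply is ample too: an assumed 200 µL well holds about 8 × 10¹¹ molecules, against roughly 10⁹ sites on 10,000 strongly positive cells. In any case, weaker binding would reduce real and measured killing together, so it would not bias the measurement.

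Next I would compare the speed of killing with that of label release. NK cells engage and permeabilize targets over tens of minutes, while the small label escapes within minutes of membrane rupture. Cells that are committed to die but still intact at two hours will be missed, but they have not yet lysed within your window. Spontaneous leakage competes with this signal, yet at a typical rough level of 10 to 30% of maximum it leaves plenty of range, and your scaling accounts for it. It would become troublesome if it approached half the maximum.

Finally, subtraction could undercount if natural killing used up targets that the antibody would otherwise have killed. With, say, 10% background lysis and independent antibody-directed killing of 40%, the total would be 46% and you would report 36%. That is a small difference unless background is high. Your irrelevant antibody is the appropriate comparator because it also carries the enhanced Fc.

I would expect the corrected figure to be a fair estimate of the CD133-directed lysis in those wells over two hours, without a large systematic error in either direction. Report it as additional percentage points of lysis at the effector-to-target ratio used, for each donor.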